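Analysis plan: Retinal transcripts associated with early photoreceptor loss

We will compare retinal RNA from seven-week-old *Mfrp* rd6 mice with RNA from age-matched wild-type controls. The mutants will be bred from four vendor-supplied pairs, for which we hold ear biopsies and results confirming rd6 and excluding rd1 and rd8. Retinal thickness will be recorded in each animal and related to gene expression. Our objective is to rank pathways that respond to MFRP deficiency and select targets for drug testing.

Eligibility will be settled before expression is analyzed. Vendor rd6 lines can contain *Pde6b* rd10, which the exon 7 assay for rd1 cannot detect. Homozygotes lack an outer nuclear layer by six weeks, so their missing photoreceptor transcripts would masquerade as an MFRP response. We will therefore Sanger sequence exon 13 at c.1678C>T from every founder biopsy and use only litters from two noncarriers. Offspring will undergo OCT at four and six weeks. If a subset shows detachment or extreme thinning, we will investigate that family for an untested mutation before ranking pathways.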